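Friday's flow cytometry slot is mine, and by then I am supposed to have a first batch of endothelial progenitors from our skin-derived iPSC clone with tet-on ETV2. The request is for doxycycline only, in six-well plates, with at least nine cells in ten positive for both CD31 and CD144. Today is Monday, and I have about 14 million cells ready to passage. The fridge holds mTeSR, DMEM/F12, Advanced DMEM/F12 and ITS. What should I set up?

Spreading these cells over several plates would be a false economy, because they will show no net growth during induction. Today I will put 2 million into each of six Matrigel-coated wells, in mTeSR with 10 µM Y-27632.

On Tuesday I should see almost continuous monolayers. I will wash off the mTeSR and feed ordinary DMEM/F12 containing 1 µg/mL doxycycline and nothing else, then repeat that feed on Wednesday and Thursday. Friday's Accutase harvest falls at 72 hours and should be more than 95% double positive, though this clone has yet to prove it.

The Advanced bottle stays in the fridge. Its name suggests a better version of the same thing, but it comes with insulin, which works against this conversion, and I could expect around two thirds of the cells to miss the markers. Staying in mTeSR would probably fall short of my target too. When the cultures thin out, I must resist rescuing them with ITS, since that puts insulin back. A harvest below 12 million is expected.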